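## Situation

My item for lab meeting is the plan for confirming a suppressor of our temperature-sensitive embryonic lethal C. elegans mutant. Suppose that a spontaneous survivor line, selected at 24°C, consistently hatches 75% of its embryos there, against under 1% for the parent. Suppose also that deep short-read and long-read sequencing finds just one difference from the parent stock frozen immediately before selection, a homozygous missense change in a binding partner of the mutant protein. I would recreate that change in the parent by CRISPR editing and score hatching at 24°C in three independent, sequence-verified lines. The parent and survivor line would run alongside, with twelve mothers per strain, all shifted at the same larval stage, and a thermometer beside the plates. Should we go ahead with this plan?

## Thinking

The claim is that this one substitution is enough to rescue the mutant, so let's see whether the reconstruction could mislead you about that.

My first thought is that selection at 24°C might have picked up something else, such as a duplication of the mutant gene or a second change within it, with the missense change merely riding along. But you have deep short reads and long reads, compared against the stock frozen immediately before selection, which leaves little room for a hidden rearrangement or background drift. More importantly, you are editing the parent, so anything peculiar to the survivor stays behind.

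Could the survivor owe its hatching to an inherited epigenetic state, or to a microbe on its plates? Sequencing might miss either, but the edited lines would not descend from that population. They would stay near the parental value, and you would correctly conclude that the substitution is insufficient.

What about the editing itself? An off-target mutation is very unlikely to produce the same rescue in three independent lines. Accidentally repairing the original mutation is also implausible, since your template targets a different gene.

That leaves the assay. Temperature-sensitive lethality can change steeply over a degree, and maternal protein made before the shift can carry early embryos through. However, all the mothers are shifted at the same stage, the temperature is measured at the plates, and the parent runs alongside, so permissive conditions would show up as parental hatching. Embryos from one mother are not independent, but twelve mothers per strain is ample for separating 75% from under 1%.

Finally, rescue would not prove that the substitution restores binding between the two proteins. That is a question about mechanism, though, and confirming the suppressor does not depend on it.

None of these worries survives your design. I think it very likely that all three lines will hatch at about the survivor's rate, which would establish that the change is sufficient for suppression. Go ahead as planned.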